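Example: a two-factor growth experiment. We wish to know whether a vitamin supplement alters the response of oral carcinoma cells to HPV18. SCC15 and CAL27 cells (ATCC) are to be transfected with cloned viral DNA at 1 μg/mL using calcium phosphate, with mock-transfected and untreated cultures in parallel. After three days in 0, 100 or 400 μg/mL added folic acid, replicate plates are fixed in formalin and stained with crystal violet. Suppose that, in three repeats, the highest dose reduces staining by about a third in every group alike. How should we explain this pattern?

Let's start with what our methods assume. Crystal violet needs adherent cells whose stained mass tracks their number, and both lines qualify. Our comparison also needs virus-free hosts. Could the controls already carry HPV16 or HPV18? That would matter in HeLa or SiHa, but SCC15 and CAL27 are established HPV-negative lines. With ATCC stocks, we would need a mix-up affecting both, which is unlikely.

Calcium phosphate works best on readily transfected cells such as HEK293, and squamous cells generally take up DNA less well. If only a minority express viral genes, we could miss a modest interaction. However, that cannot explain the loss of staining, because our untreated cultures never met the precipitate and fall just as far.

So we read this as a main effect of high-dose folic acid, with no detectable interaction with HPV18 transfection. At 400 μg/mL, roughly 0.9 mM and about a hundred times or more the level in common media, the supplement leaves a third less attached biomass, assuming matched vehicle and pH. Staining alone cannot separate slower division from cell loss, and we would check the transfected fraction before extending the conclusion to every HPV-expressing cell.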